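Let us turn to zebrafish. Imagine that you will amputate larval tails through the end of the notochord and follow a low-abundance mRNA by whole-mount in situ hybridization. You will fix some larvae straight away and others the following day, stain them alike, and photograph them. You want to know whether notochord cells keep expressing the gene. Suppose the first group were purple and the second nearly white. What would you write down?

Write "the gene turns off," and you may have credited the cells with something your staining did. In Xenopus tails, there is qualitative evidence that a protocol good enough for a fresh cut can miss scarce notochord transcripts after healing. Resealing of the wound is the suspected reason. Your fish also go from an open wound to a closed one, so test detection before interpreting that white notochord.

Take your next-day larvae and fix them all. Now slice the healed tip off half. The order matters, because a fixed animal cannot respond to the second injury. Give each group antisense and sense probes, and bring along freshly amputated larvae to show that the run worked. If you end up lengthening digestion, washes or development, work out the times on healed fish.

Then read your dishes. Does sense stain too? Call that background. Are both groups faint? Develop longer, allowing that expression may really be low. Do both stain specifically? Keep the protocol. Do only the recut fish stain? Then the transcript is still there, and you should open your larvae after fixation from now on.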